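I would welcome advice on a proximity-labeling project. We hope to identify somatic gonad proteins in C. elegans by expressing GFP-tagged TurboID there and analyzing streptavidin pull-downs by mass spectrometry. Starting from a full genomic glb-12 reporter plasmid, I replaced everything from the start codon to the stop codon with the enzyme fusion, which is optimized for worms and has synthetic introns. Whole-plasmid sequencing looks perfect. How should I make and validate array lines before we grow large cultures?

Your swap also removed the native glb-12 introns, and the remaining flanks cannot drive somatic gonad expression without them. Synthetic introns raise expression generally but do not restore this tissue's pattern. You could therefore grow marker-positive cultures and recover mostly background proteins. Fortunately, the native introns work when injected as separate pieces.

1. Confirm on the parent reporter's map that it included the introns. Its pattern is then evidence about the whole gene, and cannot vouch for the flanks alone.
2. Using worm genomic DNA as template, make and purify three short amplicons. The first should cover intron 1, the second introns 2 and 3, and the third intron 4.
3. Consider amplifying your cassette, with both flanks, from the plasmid. Experience with this fix comes from linear PCR products. If you inject the circle and expression is poor, switch to the linear form or build the introns in.
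4. Combine the enzyme construct at 25 ng/µL, every intron amplicon at 2–6 ng/µL apiece, and myo-2p::mCherry at 2.5 ng/µL. Include the amplicons in your DNA total when calculating carrier. Prepare a second mix that omits them.
5. Supply the amplicons with any other construct built the same way, including your GFP-only control, so that it is expressed in the same cells.
6. Establish several lines and image at least ten animals, alongside the parent reporter and lines from the second mix. Choose lines by GFP in the somatic gonad, since fluorescence in other organs does not show success. Expect some mosaicism even in good lines.

Finish the imaging before scaling up. Nobody has established which intron matters, how it acts or how large the gain is, so keep all three amplicons and let your images decide. Should you later want a single-copy strain, place the introns within the insert.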